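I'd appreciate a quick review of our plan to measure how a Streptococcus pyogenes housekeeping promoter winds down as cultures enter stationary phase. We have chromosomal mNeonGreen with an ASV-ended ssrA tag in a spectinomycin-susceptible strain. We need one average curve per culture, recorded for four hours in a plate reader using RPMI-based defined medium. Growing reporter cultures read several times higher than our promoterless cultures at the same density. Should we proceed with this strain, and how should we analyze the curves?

The usual choice is ASV, and its flaw is that faster clearance costs brightness. In S. pyogenes, that can leave individual cells with single-copy mNeonGreen almost invisible by widefield microscopy. For such imaging, LDD is preferable because cells remain visible and still lose about half their signal within three hours of a translation block.

You are measuring whole cultures, however, and your signal is already well above background. Keep ASV. Switching would slow the response to gain brightness you don't need.

Stay with the defined medium, since rich broth can mask the fluorescence. Include promoterless wells on each plate, subtract their signal at matching density, and normalize to optical density.

To calibrate, give exponential cultures either 100 µg/mL spectinomycin or water. Using background-subtracted fluorescence from the blocked wells, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Expect roughly an hour and a half, but rely on your own value because the supporting evidence is narrow.

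Repeat the block at growth arrest, when degradation may differ. Untreated cultures that fade as quickly as blocked ones have largely stopped making reporter, while slower fading indicates continued synthesis.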